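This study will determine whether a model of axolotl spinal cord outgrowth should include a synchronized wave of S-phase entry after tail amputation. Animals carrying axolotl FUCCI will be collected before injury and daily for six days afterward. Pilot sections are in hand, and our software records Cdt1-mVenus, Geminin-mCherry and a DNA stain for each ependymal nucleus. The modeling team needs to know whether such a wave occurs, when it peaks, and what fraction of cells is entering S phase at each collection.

Standard scoring treats every double-positive nucleus as G1/S, but axolotl FUCCI has a second double-positive window, running from late G2 through mitosis. Cells about to divide would thus enter the model as cells about to replicate. We will separate them by their replication history.

1. Because other laboratories report mixed results, we will first verify the color order by tracking live cells from our line through a complete cycle.

2. Every animal will receive prolonged EdU labeling ending at fixation. This is the decisive step, as a short pulse leaves both groups largely unlabeled. Exposure must exceed G2 plus M, about 9 hours here, yet end before labeled daughters reach the next G1/S.

3. We will identify mitoses by condensed chromatin. Remaining nuclei will be classed as G0/G1 with mVenus alone, S/G2 with mCherry alone, transitional with both, or unassigned with neither. Frequent unassigned nuclei will prompt a search for silencing or signal loss.

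4. We will accept the labeling if mitoses and most mCherry-only nuclei carry EdU while mVenus-only nuclei essentially lack it. We will extend it if mitoses are negative and reduce it if many mVenus-only nuclei are positive.

5. Transitional nuclei without EdU will count as G1/S, and those with EdU as G2/M. For each animal, the G1/S fraction equals the double-positive fraction multiplied by the EdU-negative share of that class. Without acceptable labeling, the class will be reported as "G1/S or G2/M."

6. We will measure that share at every collection, including baseline. The correction may be slight during a synchronized wave, but a share obtained there cannot be applied to unsynchronized tissue.

7. We will recommend including a wave if G1/S peaks transiently as G0/G1 falls, before S/G2 and mitosis rise. No single collection will be taken as evidence of synchrony or proliferation rate.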